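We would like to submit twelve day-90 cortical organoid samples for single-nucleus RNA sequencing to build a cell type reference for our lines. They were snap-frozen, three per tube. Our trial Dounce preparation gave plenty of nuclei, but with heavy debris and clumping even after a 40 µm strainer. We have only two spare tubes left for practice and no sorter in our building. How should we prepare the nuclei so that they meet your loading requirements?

Add an iodixanol cushion after gentler homogenisation, which removes fine debris without a sorter. The debris probably comes from necrotic cores, and the clumps from DNA leaking out of damaged nuclei. Try this on one spare tube, keeping everything cold with 0.2 to 1 U/µL RNase inhibitor.

- Dounce straight from frozen in 1 to 2 mL of sucrose-based lysis buffer containing magnesium and 0.1% NP-40. Use about ten loose and five tight strokes, limiting lysis to five minutes.
- Dilute with detergent-free buffer containing 1% BSA, strain at 40 µm and spin at 500 g for five minutes.
- Resuspend in 25% iodixanol, layer over 29%, and spin at about 10,000 g for 20 minutes. Remove the debris from the top down.
- Wash the pellet in PBS with 1 to 2% BSA, resuspend gently and strain again.

For a typical 10x run, aim for about 1,000 nuclei/µL in at least 50 µL, with smooth outlines and under about 5% clumps. Count with DAPI or propidium iodide, since trypan blue counts can include debris.

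Use the second tube to adjust. Blebbed nuclei call for shorter lysis, while poor recovery favours replacing the cushion with two gentle washes. Send us images and counts before thawing the real samples, then process four at a time, mixing lines across batches and loading within 30 minutes.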